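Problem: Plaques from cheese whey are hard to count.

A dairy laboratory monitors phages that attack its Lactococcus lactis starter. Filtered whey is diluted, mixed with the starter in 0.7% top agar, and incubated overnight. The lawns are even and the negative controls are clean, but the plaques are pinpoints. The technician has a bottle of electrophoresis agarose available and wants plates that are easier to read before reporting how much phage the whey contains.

Likely cause: The top layer is too stiff, which can affect the count as well as its readability. Overlays of 0.5-0.75% can understate titer severalfold, probably because restricted phage movement keeps some plaques from becoming visible. Agarose is a poor remedy. At the same low percentage as agar, it can give plaques half as wide or smaller, and fewer of them.

Remedy: Change to ordinary bacteriological agar at 0.3%, then confirm that the count has stopped rising.

1. Prepare overlays with 2, 3 and 5 g of agar per liter of your usual supplemented broth, giving 0.2%, 0.3% and 0.5%. Use 1.5% agar for the base.
2. Plate a single whey dilution series in all three, in duplicate. Keep starter density, incubation and overlay volume identical. This guidance assumes 10 mL overlays, and thinner ones may behave differently.
3. Leave the plates level for 30 minutes at about 20 °C, or longer for 0.2%. Incubate them lid-up if the top could slide.
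4. Photograph each plate beside a ruler, measure isolated plaques, and count.
5. Calculate PFU/mL = plaques / (mL plated × dilution), entering the dilution as a fraction such as 10⁻⁵.
6. Complete three independent runs and compare log titers. Look for the plateau, where softer agar no longer adds to the count.
7. On that plateau, take the softest overlay that sets dependably and keeps plaques apart. Usually 0.3% suits routine monitoring. If size matters most, consider 0.2% with fewer plaques per plate.
8. Fix the recipe and record the date of the change, since earlier titers and diameters will not be directly comparable.

Limits: The evidence for these percentages is narrow, so the check matters for dairy phages. A plateau marks your best recovery without proving that every infectious particle was detected. If you are dealing with a jumbo phage, whose genome exceeds 200 kb, also test agarose at about 0.15%.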